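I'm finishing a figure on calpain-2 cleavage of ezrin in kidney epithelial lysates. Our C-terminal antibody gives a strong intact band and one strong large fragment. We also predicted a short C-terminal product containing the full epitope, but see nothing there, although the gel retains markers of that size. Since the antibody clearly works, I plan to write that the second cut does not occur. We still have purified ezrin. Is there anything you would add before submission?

Your evidence that the antibody works comes entirely from larger forms, while your conclusion concerns a short one. An antibody can detect one fragment well and nearly miss another containing the same epitope. This has little systematic documentation, so test it directly for ezrin.

Digest the purified protein with 0.01, 0.1, 1 and 10 U/ml calpain. Run each digest twice, staining one gel with Coomassie and blotting the other as usual. Look for the short product on the stained gel, and confirm its identity and epitope by mass spectrometry. If it stains clearly but hardly blots, your empty lane says little, and you need another antibody or targeted mass spectrometry of that gel region.

Then estimate its relative molar amount as stain intensity divided by calculated mass, and spike a dilution series into already denatured lysate. If an amount that would matter is visible, report that the product is below that limit in your samples. Otherwise, or if you cannot generate the reference fragment, leave the second cut unresolved.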